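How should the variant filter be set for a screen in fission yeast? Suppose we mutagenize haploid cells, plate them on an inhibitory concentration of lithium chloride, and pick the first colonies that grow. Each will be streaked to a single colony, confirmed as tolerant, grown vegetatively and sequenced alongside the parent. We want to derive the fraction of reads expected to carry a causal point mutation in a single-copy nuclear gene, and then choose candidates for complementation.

In a clone, the expected mutant read fraction is f = m/c, where m counts mutant copies and c counts all copies of the locus.

A diploid F1 has f = 1/2 for each new mutation. There, two heterozygous recessive mutations can jointly mimic dominance, and later segregation can take one to f = 1 and the other to zero.

These cells are haploid and divide vegetatively, so m = c = 1. There is no heterozygous stage, and descendants inherit the founding cell's mutations together. Keep variants near f = 1, subtract those in the parent, and proceed to complementation.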